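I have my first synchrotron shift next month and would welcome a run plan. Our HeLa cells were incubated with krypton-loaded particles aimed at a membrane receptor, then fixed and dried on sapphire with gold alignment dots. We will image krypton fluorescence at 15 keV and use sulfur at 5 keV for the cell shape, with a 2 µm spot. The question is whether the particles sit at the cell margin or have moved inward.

Build the shift around one rule: every krypton map comes before any target sees 5 keV. Fixation and drying do not guarantee stable dimensions at that lower energy. If you took sulfur first and the cell pulled inward, particles on its margin would seem internalised, even with the gold dots perfectly superimposed.

Begin with photographs, and sacrifice a few neighbouring cells for focusing and dwell tests. Run the 15 keV maps next, storing each pixel's spectrum. Go down to 5 keV only if the native elements have not given you a usable shape, and scan as quickly as a distinct border permits.

Fit the spectra, overlay on the dots, and see whether the sulfur border follows the zinc recorded alongside krypton. Where they part by more than about 2 µm, rely on the zinc or the starting photograph, or lower the exposure for the remaining cells.

Reports of this shrinkage are inconsistent, so look for it yourself. Rephotograph each cell, measure it, and watch for warping in the slow scan direction.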